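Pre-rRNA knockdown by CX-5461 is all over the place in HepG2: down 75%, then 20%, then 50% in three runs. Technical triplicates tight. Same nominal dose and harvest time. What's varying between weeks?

My best bet is the CX-5461 stock, followed by the state of the cells. Tight triplicates only vouch for the qPCR pipetting.

1. The delivered dose may vary. CX-5461 dissolves poorly in DMSO and at neutral pH, so spin a thawed aliquot and look for a pellet. Make a fresh 10 mM stock in 50 mM sodium dihydrogen phosphate, pH 4.5, freeze single-use aliquots and dilute just before dosing.

2. Baseline transcription may vary. Pol I output falls with crowding and spent medium, and HepG2 clumps make seeding uneven. Seed counted single cells, feed the day before with one serum lot, and treat at 50 to 60% confluence.

3. Genomic DNA may mask the drop, because rDNA is so abundant. Treat with DNase and require no-RT wells at least five cycles later than each sample.

Start by rerunning all three experiments' RNA in one random-primed RT batch, with no-RT controls and two reference mRNAs. Early no-RT signal implicates DNA, differing vehicle levels suggest the cultures, and results that now agree point to the original RT or normalisation.

If none of those appears, compare old and fresh drug at 0.1, 0.3, 1 and 3 µM on one plating. That also shows whether your dose sits on the steep part of the curve, where small errors matter most.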